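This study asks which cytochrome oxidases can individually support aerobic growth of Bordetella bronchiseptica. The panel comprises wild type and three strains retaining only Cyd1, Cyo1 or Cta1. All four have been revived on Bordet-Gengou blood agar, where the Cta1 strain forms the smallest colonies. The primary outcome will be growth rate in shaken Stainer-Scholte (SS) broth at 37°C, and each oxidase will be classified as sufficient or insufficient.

Scoring broth inoculated straight from blood agar could wrongly classify Cta1 as insufficient, because that strain can fail after direct transfer yet grow almost normally after passage on SS agar. We will therefore restreak every strain once on SS agar containing the broth's supplement and estimate rates from cultures started with those colonies. Since evidence for the effect is limited to one background, we will also inoculate from both agars at equal density. Growth only from SS agar will be attributed to culture history, subject to sequencing for suppressors. Only failure by both routes will support insufficiency in this broth.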